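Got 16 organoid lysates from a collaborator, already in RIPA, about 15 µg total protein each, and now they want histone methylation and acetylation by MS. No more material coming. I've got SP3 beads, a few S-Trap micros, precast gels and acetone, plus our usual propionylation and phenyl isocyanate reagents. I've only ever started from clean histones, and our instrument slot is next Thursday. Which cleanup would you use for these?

I'd use the precast gels. They remove RIPA detergents and separate histones from most other proteins, which matters because your lysates probably contain under a microgram of histone each. SP3 is my fallback if you can run targeted MS, but like S-Trap it retains the whole proteome. Acetone risks losing tiny pellets.

Ask today whether the lysates were sonicated or nuclease-treated before clearing, since chromatin can otherwise end up in the pellet. Request any surviving pellets, and blot 0.5 µg for H3 if in doubt. Rehearse on 15 µg of your own RIPA lysate first.

Load each whole sample on a 12% or 4 to 12% Bis-Tris gel in MES, mixing groups across gels and including clean histones. Stain with colloidal Coomassie, cut out 10 to 20 kDa, dice and destain. Propionylate twice in the gel, keeping the pH near 8, then wash well, alternating triethylammonium bicarbonate (TEAB) and acetonitrile. Digest overnight with about 100 ng trypsin in 50 mM TEAB, since ammonium consumes phenyl isocyanate (PIC).

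Extract with 50% then 100% acetonitrile, omitting formic acid, which impairs labeling. Dry and redissolve in 10 µL of 100 mM TEAB. Add 3 µL fresh 5% (v/v) PIC in acetonitrile for 90 minutes at 37 °C, then acidify, dilute and StageTip. The solution recipe (1% for an hour) can under-label gel extracts, weakening rare marks. Check labeling in your rehearsal sample by searching with PIC as a variable modification.

Allow three days, starting by Monday, and inject a third initially. Warn your collaborator that scarce marks such as H3K4me3 may be missed.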